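"This dose inhibits growth" is the tempting verdict when freshly split mouse intestinal organoids establish poorly in low-dose interferon gamma. But these cultured gut fragments tolerate that immune protein after an hour and a half of rest. For reasons unknown, splitting leaves them briefly vulnerable.

"This gene is normally active" can be just as hasty in cotton. The bacteria used to introduce test DNA set off the seedling's wound response, which may contribute to the activity seen. Both verdicts mistake a reaction to the procedure for a standing property.

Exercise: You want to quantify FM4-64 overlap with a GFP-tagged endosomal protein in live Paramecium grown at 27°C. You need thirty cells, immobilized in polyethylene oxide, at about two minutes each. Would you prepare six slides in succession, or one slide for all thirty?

Solution: The options differ in how long cells endure the preparation, and longer exposure gives an induced state more opportunity to develop. Mounting corresponds to splitting or infection, and dye distribution to the trait being misread. Resting on the slide is no cure, however, because the provocation continues.

Immobilized Tetrahymena, a fellow ciliate, can produce apparent multivesicular phagosomes, possibly under stress. These trap FM4-64 and become more prevalent as slides age, especially in polyethylene oxide. Similar bodies lacking your protein would understate its association with endosomes, though Paramecium cannot be assumed to make them.

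Choose six slides, each freshly labeled. First compare young and old mounts at one interval after labeling, looking for large stained bodies with vesicles inside. If they occur, replace slides before they are common, examine each cell from top to bottom in the dye channel alone, and image and quantify only cells with few or none.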